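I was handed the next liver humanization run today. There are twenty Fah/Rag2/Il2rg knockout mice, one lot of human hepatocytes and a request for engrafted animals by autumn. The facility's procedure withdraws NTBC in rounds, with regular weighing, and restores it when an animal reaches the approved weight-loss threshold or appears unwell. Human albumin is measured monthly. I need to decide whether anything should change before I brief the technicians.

The thing to consider is whether the scales will warn us soon enough. I know they tend not to in Fah-deficient rats. Those animals last only about ten days without NTBC, and their weight is a poor guide to liver damage. For them I would calibrate a fixed timetable, starting from seven days at 0.2 mg/L and four at 5 mg/L, and use weight only to intervene sooner.

But my animals are mice. They decline over roughly one to two months after withdrawal, which leaves time to see weight fall and put the drug back. Weight-guided cycling is established practice for them, so the reason for abandoning it is absent. Concentrations and timings worked out for rats would have no particular validity here anyway.

I will follow the facility procedure as written. Tomorrow I will record baseline weights and put each animal's rescue threshold on its cage card. The technicians will restore NTBC at that threshold or at signs of illness, with the usual humane endpoints, and I will book the monthly albumin assays.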